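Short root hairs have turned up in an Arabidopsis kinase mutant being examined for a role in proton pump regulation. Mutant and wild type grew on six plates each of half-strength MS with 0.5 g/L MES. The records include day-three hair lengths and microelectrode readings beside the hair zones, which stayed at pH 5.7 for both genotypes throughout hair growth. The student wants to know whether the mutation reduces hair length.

Most people would compare the genotype means with a t-test, and here that is right.

To see why, follow the two routes from a mutation to a shorter hair. It can act within the plant, or it can change the medium, which then acts on the hair. The second route matters when overactive pumps overwhelm 0.5 g/L MES. The resulting acidity can make a potentially long-haired line look short-haired, and parallel plates with 10 mM MES are then needed.

That contribution is roughly the pH difference between genotypes multiplied by the sensitivity of length to pH. Both sets of hairs grew beside medium at 5.7, so the product is zero. Extra buffer would have no acidification to correct.

What remains is the genotype effect plus sampling variation. Since hairs sharing a plate are not independent, calculate one mean per plate. Divide the difference between genotype averages by √(a/6 + b/6), where a and b are the variances of those plate means, to obtain Welch's t. A convincing deficit supports reduced hair length, although it leaves the mechanism open.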